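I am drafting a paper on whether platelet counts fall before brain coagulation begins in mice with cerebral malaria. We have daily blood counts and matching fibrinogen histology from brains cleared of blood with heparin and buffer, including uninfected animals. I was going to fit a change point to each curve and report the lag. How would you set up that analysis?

Sections from flushed brains record when clots become fixed, which may be days after mobile coagula first appear. That delay could reverse your order of events.

Get the clotting date from a cohort given no heparin. Label with fluorescent fibrinogen and film superficial cortical vessels by two-photon microscopy for 15–45 minutes, starting on the earliest days and including uninfected mice. Fit your change point to coagula per animal, counting moving ones too. Support for washout is limited, so check whether those coagula disappear when you subsequently perfuse and stain the brains.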